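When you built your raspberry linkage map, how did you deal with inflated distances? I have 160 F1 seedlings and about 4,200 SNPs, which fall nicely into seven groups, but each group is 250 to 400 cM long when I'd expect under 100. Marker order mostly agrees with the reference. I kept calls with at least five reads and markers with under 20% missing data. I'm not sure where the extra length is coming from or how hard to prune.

I haven't built a map myself, but your extra length most likely comes from genotyping errors, especially heterozygotes called as homozygotes at five reads. With 600 markers per group, just 0.2% error can add roughly 240 cM.

Require 10 reads and genotype quality of 20 to 30, reapply your missing-data filter, and verify the parental calls. Drop seedlings with outlying crossover counts and markers with excessive depth, then bin cosegregating markers.

Map each parent separately, allowing for errors with Lep-MAP3 or OneMap. If the depth filter costs too much data, use genotype likelihoods in Lep-MAP3 instead. Mask isolated double crossovers and prune markers that add more than about 3 to 5 cM. Keeping 50 to 100 good bins per group is plenty. If a group stays long, check its phase and local order against the reference.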